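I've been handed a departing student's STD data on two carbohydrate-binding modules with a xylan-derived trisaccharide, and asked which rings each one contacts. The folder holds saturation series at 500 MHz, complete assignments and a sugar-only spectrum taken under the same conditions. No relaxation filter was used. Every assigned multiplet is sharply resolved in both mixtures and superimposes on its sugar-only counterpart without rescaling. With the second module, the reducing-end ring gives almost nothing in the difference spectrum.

The multiplets superimpose at full height, including those of the quiet ring. That tells me how to read its missing STD. I would distrust a blank if adding protein had selectively flattened those peaks, because exchange broadening can hide a residue that sits right in the binding site. I would then have to give up percentages for that module. But these are unfiltered spectra with a matched reference, and nothing has broadened. The peaks are there to be measured, and they simply receive little saturation.

So I'll do the ordinary workup. For each proton I'll take (I_off − I_on)/I_off at every saturation time, then extract the initial build-up slope so that differences in longitudinal relaxation matter less. I'll set each module's strongest proton to 100% and compare the two patterns directly.

For the second module, I'll describe the reducing end as making weak contact if its STD is above the noise, and write "no contact detected" otherwise. I see no reason to book extra temperature or competition experiments before drawing the maps.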